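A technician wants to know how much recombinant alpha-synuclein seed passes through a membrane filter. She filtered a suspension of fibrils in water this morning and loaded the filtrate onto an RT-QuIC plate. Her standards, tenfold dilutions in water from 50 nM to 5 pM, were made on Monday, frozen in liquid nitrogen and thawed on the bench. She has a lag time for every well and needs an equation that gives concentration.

Suppose fibril mass grows roughly exponentially, at rate k, from an amount proportional to fC, where C is concentration and f is activity per unit mass. Fluorescence appears at a fixed mass, so

lag = a − b × log10(fC), with b = 2.3/k.

Reading C directly from standards therefore requires equal f. However, snap-freezing and thawing fibrils diluted in water can raise f, possibly through fragmentation. One cycle can markedly shorten lags, and five shorten them further.

If a sample rises Δt later than an equally concentrated standard, subtraction gives

apparent/true concentration = 10^(−Δt/b).

A delay equal to b would make her filtrate read tenfold low. Weak standards accelerate most, so the slope changes too and no single offset repairs it.

She should dilute a single-use aliquot of concentrated stock afresh, rerun it beside fresh filtrate and unseeded controls, fit the straight region, and calculate C = 10^((a − lag)/b).

Diluent matters as well. Seeds in cerebrospinal fluid show no obvious freezing effect, but that fluid alters lags itself and needs its own standards. The freezing evidence comes from one laboratory, so she should check it with whole series given zero, one and five cycles.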